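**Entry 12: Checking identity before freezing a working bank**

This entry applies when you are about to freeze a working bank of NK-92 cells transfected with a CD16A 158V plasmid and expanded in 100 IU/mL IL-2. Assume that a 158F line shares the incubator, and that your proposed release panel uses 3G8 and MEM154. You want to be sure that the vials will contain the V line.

**What to expect:** A genuine V line will stain weakly with MEM154 despite clear 3G8 staining. The signal will be no more than about five or six times isotype and poorly separated from F, so dimness does not demonstrate a swap.

**Likely cause:** The transfectants probably display too little receptor. Fresh primary NK cells, which this antibody can type, can be far brighter for CD16.

**What not to rely on:** A good result on donor cells does not validate the stain for your line. Overnight IL-2 withdrawal raises both signals in most transfectant lines, but it has not been shown to make typing work.

**Procedure:**

1. Sequence cDNA from the culture being banked across position 158 (176 including the leader). Use deep sequencing if it might contain both variants.
2. Confirm that known V and F samples read correctly, and that controls lacking template or reverse transcriptase are clean.
3. Verify surface expression with 3G8.

**Decision:** Freeze the bank as 158V if it sequences as V alone and is 3G8-positive, even when MEM154 is faint.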